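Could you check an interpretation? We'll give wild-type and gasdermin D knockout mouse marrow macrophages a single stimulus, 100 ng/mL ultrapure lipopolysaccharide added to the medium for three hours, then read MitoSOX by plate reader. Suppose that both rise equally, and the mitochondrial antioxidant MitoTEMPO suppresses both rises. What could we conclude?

Most people would query the dye's specificity, but your MitoTEMPO result would support a mitochondrial source.

Comparing totals between groups that might die at different rates gives me more pause, since lost cells take their signal with them. After inflammasome activation, wild-type rupture can disguise higher oxidant production. That calls for wells with and without 5 mM glycine, which blocks rupture but spares gasdermin pores, and for matched lactate dehydrogenase release.

The disguise requires lysis, though. Brief extracellular lipopolysaccharide alone primes these macrophages without triggering pyroptosis, so both genotypes remain to be read.

Run it as planned, without glycine. Equal rises, adequately replicated, would argue against a large gasdermin D contribution to this three-hour priming response.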